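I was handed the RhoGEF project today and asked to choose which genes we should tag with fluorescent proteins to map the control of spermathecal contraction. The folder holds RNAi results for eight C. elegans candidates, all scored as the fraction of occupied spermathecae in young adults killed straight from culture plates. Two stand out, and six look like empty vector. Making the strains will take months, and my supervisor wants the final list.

Above all, I need to film ovulations in immobilized worms before crossing off those six. Their counts came from animals free to crawl, and crawling might clear embryos that the spermatheca alone cannot. One of them could fail most transits when held still, and our map would omit it.

I'll put the two hits on the list now and image their closest relatives first. I'll use 5% agarose pads with 0.05 µm polystyrene beads, taking a frame each second through the first ovulation, until exit or for 30 minutes. If empty vector worms stall too, I must fix my mounting.

Five animals each should expose a severe defect, though milder ones could slip past. Anything odd gets at least ten. I'll treat unfinished transits as failures, run Fisher's exact test against controls, and compare timings.

A gene comes off only if both assays are normal, and even then knockdown could be partial. Anything unfilmed stays unresolved. The movement idea is unproven, so I'll record new hits as defective under immobilization.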